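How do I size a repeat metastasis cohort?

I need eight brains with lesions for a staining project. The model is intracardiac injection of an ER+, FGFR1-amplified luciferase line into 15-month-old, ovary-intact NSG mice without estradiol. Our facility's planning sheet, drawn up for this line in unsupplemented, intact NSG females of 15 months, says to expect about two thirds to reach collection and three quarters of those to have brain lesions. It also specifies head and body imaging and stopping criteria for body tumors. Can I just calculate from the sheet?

Yes. The time to distrust such a sheet is when its expectations come from young mice. A line that barely grows without estradiol in those animals can produce widespread metastases in aged ones, with or without ovaries, leaving a brain study unprepared for systemic illness. Your sheet already describes the same line, strain, age and hormone status that you will use, and it provides for body tumors. The standard calculation applies.

1. Multiply survival by incidence among survivors. The chance that an injected mouse supplies a usable brain is 2/3 × 3/4 = 0.5.

2. Divide your target by that chance. This gives 8/0.5 = 16 mice for an expected eight brains. Do not add another allowance for old age, because the fraction reaching collection already includes those losses.

3. Decide how firm the target is. With 16 mice, the binomial probability of getting at least eight is only about 60%. For 90% assurance, increase N until P(X ≥ 8) reaches 0.9, with X distributed as Binomial(N, 0.5). That takes 21 mice.

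4. Keep the sheet's cell dose and collection time, since its rates depend on both.

5. Image head and body on the existing schedule, checking that signals climb over time above the background of a tumor-free mouse. Apply the listed stopping criteria even if an animal's head signal is still weak.

6. At collection, confirm parenchymal lesions by blinded counts in spaced brain sections, because light from the head can also come from the skull. Examine the other organs ex vivo to record the involved sites.

I would request 21. The assurance treats the sheet's rounded rates as exact, so it is approximate, and you should record your own losses and incidence to keep the sheet current. There is no need to add young or ovariectomized comparison groups for this tissue collection.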